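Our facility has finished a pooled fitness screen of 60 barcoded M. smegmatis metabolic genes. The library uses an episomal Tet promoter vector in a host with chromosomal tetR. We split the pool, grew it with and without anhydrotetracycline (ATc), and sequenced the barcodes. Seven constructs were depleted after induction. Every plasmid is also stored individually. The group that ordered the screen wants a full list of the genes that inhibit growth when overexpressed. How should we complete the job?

Transform all 60 plasmids individually into a strain lacking TetR, and use colony yield as a second assay. A barcode drops out through inhibition only when its gene makes enough protein. ATc may relieve repression only partly, even at higher doses or with less TetR, and deeper sequencing cannot reveal inhibition that never occurred.

1. Electroporate equal amounts of each plasmid into one batch of repressor-free cells. Run empty vector, an established inhibitor, and cells given no DNA.
2. Introduce the same preparations into the TetR host without ATc. Ordinary yields there show that the DNA is sound.
3. Plate dilutions on selective agar. Within each host, calculate relative efficiency as construct colonies per microgram divided by empty-vector colonies per microgram.
4. Repeat independently. Expect inhibitors to lose around three orders of magnitude or more, while other constructs may lose one. Set a provisional cutoff of 0.01, tune it to your scatter, and redo borderline cases.
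5. Spot tenfold dilutions of the TetR transformants on several ATc doses from 0 to 50 ng/mL to rank potency. Sample any liquid cultures within hours, since cells with lost or rearranged plasmids can dominate within a day.
6. Report a gene as inhibitory if either test is reproducibly positive, and flag those found only without TetR. Reserve "non-inhibitory at the expression achieved" for genes that transform and grow normally without TetR and are also negative on induction.
7. Sequence the promoter and insert from repressor-free transformants of the negatives. For those that matter most, compare tagged protein with a known inhibitor by Western blot, because protein can be scarce even when transcript is present.

Tell the group that missing colonies do not distinguish death from arrest. These numerical guides rest on limited evidence, so comparing your two assays is the way to learn how much induction missed in this library.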